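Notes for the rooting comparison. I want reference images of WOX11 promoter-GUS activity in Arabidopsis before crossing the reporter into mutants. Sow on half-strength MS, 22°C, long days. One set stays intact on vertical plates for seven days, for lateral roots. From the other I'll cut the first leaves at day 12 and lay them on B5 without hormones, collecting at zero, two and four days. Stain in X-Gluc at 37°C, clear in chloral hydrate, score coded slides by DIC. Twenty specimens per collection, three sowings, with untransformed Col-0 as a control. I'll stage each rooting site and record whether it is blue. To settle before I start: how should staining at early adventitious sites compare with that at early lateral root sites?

The two kinds of root begin differently. In a detached leaf, endogenous auxin accumulates near the cut and induces WOX11 as procambial and neighbouring cells become root founders. In an intact seedling on a vertical plate, lateral roots arise from pericycle cells through a route that does not normally involve WOX11.

The media also differ, so B5 rather than root origin could conceivably account for the staining. For that to happen, differences in salts or vitamins would have to switch the promoter on or off specifically at rooting sites. Neither medium supplies hormones, and the main trigger is the local auxin accumulation after detachment. Medium composition may shift rooting speed or stain intensity, but it is unlikely to create or reverse the contrast.

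GUS also persists after transcription stops, so some adventitious primordia may retain colour from their founder cells. This blurs the end of expression, but staging each site keeps it from confusing the comparison of early events.

Early adventitious sites should therefore be blue, most clearly around the vasculature near the cut at about day 2, while early lateral root sites on intact seedlings should be unstained or nearly so. Day 0 leaves should lack staining at the future rooting site, and the signal should weaken within organised primordia around day 4. Untransformed Col-0 should remain clear. The plan is suitable for the reference images, with day 2 explants giving the clearest contrast.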